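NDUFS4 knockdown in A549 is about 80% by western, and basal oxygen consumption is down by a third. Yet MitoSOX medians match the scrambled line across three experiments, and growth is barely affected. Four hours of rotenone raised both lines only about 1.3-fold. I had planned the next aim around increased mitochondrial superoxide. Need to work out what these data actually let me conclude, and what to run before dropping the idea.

I can conclude that the knockdown lowers respiration, but not that superoxide is unchanged. With rotenone giving only 1.3-fold, my assay could miss a modest rise. Lower membrane potential could also mask one by reducing dye uptake, or there may be none, given KEAP1-mutant A549's strong antioxidant defenses.

I'll load 1 µM MitoSOX for 20 minutes, then add 10 µM antimycin A for 30 minutes as the positive control, with parallel 20 nM TMRM to check potential. Glucose can blunt the response to hours of respiratory inhibition in some glycolytic lines, so I'll check mine with four hours of vehicle or rotenone plus antimycin, with and without glucose, gating on live cells because starvation can kill A549. I'll also compare the lines after 24 hours in galactose to force reliance on respiration.

If antimycin gives a severalfold shift, TMRM matches and the knockdown stays flat, I'll cross-check by blotting for PRDX3 dimers (NEM-blocked, nonreducing). If that's negative too, I'll try a KEAP1 wild-type line before reframing the aim around metabolic adaptation.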